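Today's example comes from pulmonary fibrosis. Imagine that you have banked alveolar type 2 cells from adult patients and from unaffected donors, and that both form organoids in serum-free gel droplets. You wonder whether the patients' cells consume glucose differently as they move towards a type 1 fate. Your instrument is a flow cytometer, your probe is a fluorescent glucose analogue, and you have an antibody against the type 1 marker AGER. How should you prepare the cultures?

Notice that these adult cells have to leave the organoid alive and still transporting nutrients. That requirement should decide your medium.

The familiar way to obtain type 1 markers is to take away Wnt activators and growth factors while blocking LATS, which activates YAP. The staining is impressive. Yet the organoids can turn into tight, vacuolated balls that you cannot separate without hurting the cells. You might then mistake preparation damage for fibrosis biology.

Fortunately, you need not take anything away. Blocking LATS in full expansion medium gives strongly AGER-positive cells while the organoids continue growing.

So, first, expand for roughly ten days. Second, add the inhibitor with CHIR99021, growth factors and your routine inhibitors all present. You can start with TRULI at 10 µM, although that dose is borrowed from other protocols. Third, treat for seven days, changing the medium every two or three. Darkening, increased density and some sticking to the plastic are normal.

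Fourth, break the droplets into TrypLE, about 1 mL for each well of a six-well plate, and hold them at 37°C. Every four minutes, pipette and look under the microscope. Untreated organoids fall apart in two to four minutes, but these may need thirty. Fifth, when most cells are single, add 10 mL of cold wash medium and centrifuge for five minutes at 400 × g, repeating if gel persists. Finally, rewarm for the uptake assay and gate on live AGER-positive singlets, since type 2 cells remain. Most gated cells will be transitional.

How certain is this? Nobody should quote you a viability gain, because the advantage rests on morphology, growth and handling. Optimise dose and digestion by live positive singlets per spare droplet, and validate the probe. Stain intact organoids for AGER and SFTPC too, to see whether digestion loses cells or epitopes. And if your medium uses EGF rather than heregulin-1, pilot it first.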